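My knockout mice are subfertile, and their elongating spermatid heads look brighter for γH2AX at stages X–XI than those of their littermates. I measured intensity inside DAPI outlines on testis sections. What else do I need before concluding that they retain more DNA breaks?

Locate that brightness first. Elongating nuclei carry genuine γH2AX, but the antibody might also recognize the acrosome. The evidence is thin, with conflicting reports in round spermatids, and sex-body staining or primary omission cannot settle it.

Co-stain with peanut agglutinin and survey normal testis in individual confocal slices. Only at stages where γH2AX follows the acrosome should you subtract its mask, enlarged by measured blur, from the nuclear outline. Then compare background-subtracted intensity between genotypes at identical steps. An excess that disappears after masking may be acrosomal.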